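Mass spectrometry of beer is meant to pick out markers of fungal infection in the malt. One marker matches the plant compound coumaroylserotonin in mass, which invites that label. It is a different arrangement of the same atoms, as its retention time and a diagnostic fragment reveal.

Pulsed-field gels are meant to count large bacterial plasmids. But a circular plasmid, once cut open, can settle on the band of a linear one, and it takes sequencing and specific probes to show both. In either method, agreement on one axis conceals a difference in kind.

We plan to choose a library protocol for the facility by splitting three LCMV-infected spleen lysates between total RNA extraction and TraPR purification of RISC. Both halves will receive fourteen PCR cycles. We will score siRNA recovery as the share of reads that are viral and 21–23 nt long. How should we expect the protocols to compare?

This score also rests on one axis, and will reward recovery of anything that lands in the right place. TraPR may well score higher, but the gain need not be siRNA. The second plasmid in this band is a group of viral 5′-terminal RNAs with a non-templated G. They seem largely Dicer-independent, and their 20-nt peak has a shoulder inside the scoring window. TraPR can enrich the 20-nt form roughly twofold, so we could mistake better fragment recovery for better siRNA recovery.

1. Map both sets of libraries locally, permitting up to three soft-clipped bases, and add those back when measuring length.
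2. Mark terminal reads with the extra 5′ G, which appears as a trailing C in reverse-strand records.
3. Preserve all other reads at the termini, where likely siRNAs gather.
4. Compare the protocols separately for marked and unmarked 21–23-nt reads.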